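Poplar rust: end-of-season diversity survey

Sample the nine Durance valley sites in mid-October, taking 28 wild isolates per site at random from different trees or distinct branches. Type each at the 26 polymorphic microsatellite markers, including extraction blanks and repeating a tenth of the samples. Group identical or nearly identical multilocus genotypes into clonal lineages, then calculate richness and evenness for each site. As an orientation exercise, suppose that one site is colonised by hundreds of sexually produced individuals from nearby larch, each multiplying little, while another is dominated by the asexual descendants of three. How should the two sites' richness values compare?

Both sites share the same season, markers and sample size, so the dependence of richness on sampling effort is controlled. Genotype misclassification would not necessarily cancel, however, because false merging mainly lowers richness at the sexual site, while false splitting mainly raises it at the clonal site.

Merging would have to collapse most of the 28 sexual isolates to erase the contrast. With 26 polymorphic microsatellites, chance matches are extremely unlikely, and even siblings should usually differ at many loci. Conversely, mutations or scoring errors could split a clone, but these generally affect only one or two loci. Grouping nearly identical genotypes absorbs them, and the repeats help set that threshold.

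The site colonised from larch should therefore have much higher richness. Drawing 28 isolates from hundreds of similarly rare individuals should give roughly 26–28 lineages, whereas the other site should give about three, plus any rare immigrants. Expressed as (G − 1)/(N − 1), where G is the number of lineages and N the number of isolates, richness will be about 0.9–1.0 versus about 0.07. Sampling caps the first count, so it understates the total diversity there, but the ranking will be clear.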